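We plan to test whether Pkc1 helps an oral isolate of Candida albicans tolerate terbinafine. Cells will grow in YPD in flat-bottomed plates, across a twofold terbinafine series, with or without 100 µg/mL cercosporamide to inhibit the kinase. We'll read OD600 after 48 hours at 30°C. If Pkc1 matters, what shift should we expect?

Your prediction rests on two compounds sharing a well while each does only its usual job. Whenever a chemical probe is mixed with a drug, it may also weaken that drug, hiding the very sensitivity it was meant to reveal. Selectivity among enzymes says nothing about this.

Your pair is a known problem. Cercosporamide can fail to enhance terbinafine even though genetically impairing Pkc1 makes cells hypersensitive, and it reportedly even protects hypersensitive mutants. The compounds may interact in an inactivating way, though that is unproven and the direct evidence is narrow. So you may well see no shift, and wrongly dismiss Pkc1.

Use staurosporine with terbinafine. Titrate it alone in twofold steps from about 5 to 1,000 ng/mL, and take the highest dose that preserves about 90% of growth; 37.5 ng/mL has precedent. Run your series with and without it, dividing each blank-corrected reading by its matching terbinafine-free control. If Pkc1 supports tolerance, the concentration that cuts growth by 80% should fall. Because staurosporine inhibits many kinases, confirm that result genetically before firmly attributing it to Pkc1.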